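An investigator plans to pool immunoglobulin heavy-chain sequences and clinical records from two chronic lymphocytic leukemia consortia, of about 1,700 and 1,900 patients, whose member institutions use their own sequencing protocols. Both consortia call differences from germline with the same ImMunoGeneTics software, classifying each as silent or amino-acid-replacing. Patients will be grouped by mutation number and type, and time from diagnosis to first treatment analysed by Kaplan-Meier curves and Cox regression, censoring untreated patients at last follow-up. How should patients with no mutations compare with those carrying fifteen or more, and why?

Your two groups sit far apart on a well-established biological scale. Fifteen changes in a variable gene of roughly 290 bases is about 5% divergence, well beyond the conventional 2% boundary, while zero changes is fully unmutated. The question is whether pooling could blur that contrast.

Shared software does not cancel differences in the sequences submitted to it. Laboratories using framework primers read less of the gene than those using leader primers and may miss a few mutations, while sequencing errors or unlisted germline alleles may add one or two. That matters when separating zero from one, or near the 2% line. To exchange patients between your groups, however, the error would have to approach fifteen changes, which is implausible for usable sequences.

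Institutions may also differ in referral patterns, delay before diagnosis and readiness to treat. These differences will not cancel exactly if the mix of patients varies by centre. However, centres generally contribute both types and follow similar treatment criteria, and the expected difference in hazard is severalfold. Centre effects could alter its size but are very unlikely to erase it, and stratifying the Cox model by institution addresses much of this.

Patients with no mutations should need treatment substantially earlier. Their treatment-free curve should fall faster, with a rough median of two to four years, against something near a decade or longer for those with fifteen or more, many of whom will never need treatment. Unmutated clones tend to have polyreactive B-cell receptors that signal more effectively, proliferate faster and more often carry adverse genetic lesions. Heavily mutated clones derive from germinal-centre-experienced cells and tend to be more anergic and indolent. The mutation count chiefly marks this difference in origin and behaviour, so the comparison would not show that the mutations themselves are protective.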